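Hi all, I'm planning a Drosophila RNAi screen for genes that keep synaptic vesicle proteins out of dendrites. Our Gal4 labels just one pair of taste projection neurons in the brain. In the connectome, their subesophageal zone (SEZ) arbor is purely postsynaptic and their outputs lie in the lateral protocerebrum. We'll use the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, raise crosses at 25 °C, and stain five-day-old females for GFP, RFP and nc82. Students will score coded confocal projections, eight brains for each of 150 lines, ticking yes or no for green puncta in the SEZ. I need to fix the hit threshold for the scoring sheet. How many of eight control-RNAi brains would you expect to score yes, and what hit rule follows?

Start with what earns a tick. A student sees green dots somewhere in the SEZ of a flattened stack. The connectome says that this arbor lacks release sites, but the antibody finds GFP wherever it sits, whether or not there is a synapse.

Now consider what Gal4 does. It drives extra synaptotagmin through development and five days of adult life. That membrane protein passes through the Golgi, transport carriers and endosomes, and an excess can spill into dendrites. Those compartments look punctate, especially after antibody amplification. A normal neuron can therefore favour its axon strongly and still have green dots in its dendrites.

The projection adds to this. Any nearby cell bodies, or any Gal4-independent expression from the reporter, can be flattened onto the arbor. Having only one labelled pair does not guarantee that every dot belongs to it.

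Other worries matter less. Sequential scanning should keep DenMark and nc82 out of the green channel. Your control RNAi should roughly match the competition for Gal4, and age, sex and temperature are fixed. Coding prevents biased scoring, although an unbiased student will still tick yes for real dots.

If controls were almost always blank, four positives out of eight would make a sensible rule. But if each control has even an eighty percent chance of scoring yes, about one harmless line in six will score eight out of eight. That is roughly 25 false hits at the strictest possible threshold.

I expect about seven of eight controls to score yes, so no useful hit rule follows from that sheet. I am fairly confident of a majority, though less sure of the exact count. Have students measure background-subtracted GFP within the three-dimensional DenMark arbor, excluding cell bodies, and divide it by GFP in the axon terminals. Call a hit when a line's mean log ratio exceeds the control mean by two control standard deviations. Before screening, stain one pilot batch containing control-RNAi brains to establish that spread and reporter-only brains to reveal any signal made without Gal4.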